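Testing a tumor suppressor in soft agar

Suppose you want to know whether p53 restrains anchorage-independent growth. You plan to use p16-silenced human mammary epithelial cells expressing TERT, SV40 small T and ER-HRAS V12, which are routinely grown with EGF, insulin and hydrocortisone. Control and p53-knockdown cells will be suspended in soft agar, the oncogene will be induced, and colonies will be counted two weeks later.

The key choice is when to add the growth supplements. With EGF, insulin and hydrocortisone present throughout, these cells form many colonies despite intact p53. Knockdown adds little, and p53 looks irrelevant. Withhold all three for the first three days, and you can expect fewer control colonies, with substantially more from knockdown cells than from controls. This is a workable schedule, although it is not proven better side by side.

Confirm knockdown by Western blot and wash off the supplemented medium. Over 2 ml of 1% agar, plate 20,000 cells in 2 ml of 0.4% low-gelling agarose in DMEM with 10% fetal calf serum. Overlay with 1 ml of DMEM containing 500 nM 4-hydroxytamoxifen to induce the oncogene. Neither layer nor the overlay receives the supplements.

After three days, replace the overlay with DMEM containing the same inducer concentration, 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone. Change the medium again after one week and count at two weeks. Report an excess of knockdown colonies as p53 limiting colony formation after transient supplement withdrawal.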